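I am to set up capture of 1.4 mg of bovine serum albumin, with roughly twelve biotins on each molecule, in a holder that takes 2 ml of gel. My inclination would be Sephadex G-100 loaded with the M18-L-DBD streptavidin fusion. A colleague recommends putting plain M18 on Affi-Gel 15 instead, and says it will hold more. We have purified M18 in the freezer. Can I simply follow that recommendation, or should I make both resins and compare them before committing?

I can follow it without a comparison. These two resins and this heavily labelled albumin are exactly the combination for which the ranking is established. Amine-coupled M18 takes up about 1 mg per ml, and Sephadex saturated with the fusion takes up about half that.

What attracts me to the fusion is its tidy orientation, but I need to multiply binding per tetramer by tetramers per ml. Sephadex fills up at around 5 nmol/ml, a third of what the Affi-Gel carries if all the M18 couples. On that same assumption, the fusion gains only about 1.5-fold per tetramer. A third of 1.5 is a half. Why Sephadex fills up so early remains unsettled, but the answer would not alter my choice.

My 2 ml bed would top out near 1 mg with the fusion, short of my 1.4 mg. With Affi-Gel it tops out near 2 mg, leaving reasonable room. A change of target or support would call for a capacity test, and I am changing neither.

I will amine-couple 2 mg of M18 to 2 ml of Affi-Gel 15 and load the sample.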